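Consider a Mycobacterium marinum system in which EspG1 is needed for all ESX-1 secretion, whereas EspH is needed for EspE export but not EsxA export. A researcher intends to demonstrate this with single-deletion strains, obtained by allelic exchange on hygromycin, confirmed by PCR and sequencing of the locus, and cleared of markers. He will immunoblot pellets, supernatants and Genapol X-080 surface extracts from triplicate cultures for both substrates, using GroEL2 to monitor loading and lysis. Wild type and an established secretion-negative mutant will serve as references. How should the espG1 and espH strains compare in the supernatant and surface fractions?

I start with what a secretion blot assumes. In mycobacteria it was developed largely on M. tuberculosis culture filtrates, and relies on exported proteins entering the medium while cells stay intact. M. marinum only partly fits, because much of its exported EspE stays on the surface. A supernatant alone could mislead me, but the Genapol extract recovers that pool, and GroEL2 would reveal appreciable lysis.

Could a mutation acquired elsewhere during construction explain a defect? Sequencing the locus cannot exclude one. However, it would have to disable ESX-1 in the espG1 strain, or selectively block EspE in the espH strain. Such coincidences seem unlikely over a few selection steps. Complementation would formally settle attribution, but I see no reason to change the prediction.

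I expect the espG1 strain to resemble the secretion-negative reference, with EsxA and EspE absent or nearly absent from both supernatant and surface extract. The espH strain should also lack EspE in both, but retain EsxA export, most clearly in the supernatant and in the surface extract to the extent that wild type shows it there. Pellets should reveal retained substrates, although unexported EspE may be degraded, and GroEL2 should stay essentially confined to them. Supernatant EsxA is the clearest distinction between the strains.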